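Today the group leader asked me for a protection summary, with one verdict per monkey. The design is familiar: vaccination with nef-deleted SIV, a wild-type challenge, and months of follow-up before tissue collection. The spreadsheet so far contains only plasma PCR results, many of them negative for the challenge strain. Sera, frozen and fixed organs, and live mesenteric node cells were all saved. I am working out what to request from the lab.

What would a negative row look like if the monkey had caught the challenge virus and promptly contained it? It could look exactly the same. Copying those rows into a "protected" column would therefore merge different outcomes. Only the challenge strain should make full-length Nef, so my essential requests are for immune memory of that protein and for the protein itself.

1. I need the conventional picture completed without using up the live cells. That means vaccine and challenge PCRs across plasma dates, tissue DNA and cellular RNA, with paired anti-p27 titres. Rising antibody corroborates overt infection, while steady antibody leaves containment possible.

2. I need a peptide pool covering only Nef regions the vaccine cannot make. Shared epitopes or a repaired deletion would void the test.

3. I will ask for node cells to be stimulated with that pool (15-mers, 11-residue overlap, 5 µg/ml) for roughly 14 hours, with costimulation and secretion blocked. Staining should cover CD3, CD4 and CD8 alongside IFN-γ, TNF-α and IL-2.

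4. I want each cytokine combination expressed as percent positive with peptide minus percent positive in medium. I will provisionally accept values above 0.01%, demanding more if events are few or negative controls run higher. Vaccinated monkeys that were never challenged are my best check, with pre-challenge samples as support.

5. I want coded spleen sections stained specifically for wild-type Nef and compared with uninfected, vaccine-only and challenge-only tissue. Contained infection may look diffuse and barely focal. Since antigen can fade before memory does, the cytometry goes ahead regardless.

6. I will enter "overt superinfection" for confirmed challenge viraemia, and "probable controlled or cleared infection" for monkeys with only repeatable Nef responses, staining or trace challenge nucleic acid. "No evidence of infection" requires a full set of valid negatives and no boost. Incomplete or equivocal negatives get "indeterminate".

My covering note will say that this scheme has slender support and unknown sensitivity and specificity. Concordant assays increase my confidence, but no verdict proves sterilising protection, and traces alone do not show that virus is still replicating.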